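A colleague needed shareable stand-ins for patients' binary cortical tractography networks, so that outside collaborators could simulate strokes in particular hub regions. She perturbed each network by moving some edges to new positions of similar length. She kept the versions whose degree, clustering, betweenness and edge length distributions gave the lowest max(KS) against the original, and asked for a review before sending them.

This filter can favour the very copies that would spoil the simulations. Moving short edges disturbs clustering and is penalized heavily, whereas moving long edges costs less and shifts hubs more. Passing it mainly shows that local structure survived. Before release, calculate the fraction of original edges retained below 30 mm, between 30 and 90 mm, and above 90 mm. Also compute the rank correlation of regional degrees between each copy and its source. Withhold copies that lose the long connections or reorder the hubs, however well they scored.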